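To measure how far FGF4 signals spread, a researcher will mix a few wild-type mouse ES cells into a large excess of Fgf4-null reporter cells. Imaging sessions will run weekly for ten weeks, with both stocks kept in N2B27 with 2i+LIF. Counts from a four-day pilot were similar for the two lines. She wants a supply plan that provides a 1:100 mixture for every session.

1. Most people would first extend the pilot counts across all ten weeks. Why might that fail?

Fgf4-null cells can slow drastically during extended serum-free 2i+LIF culture, despite MEK already being inhibited, leaving too few reporters.

2. How should she secure the supply?

She should maintain the mutants on fibronectin in 2i+LIF plus 10% fetal bovine serum from day one. Evidence is limited to one laboratory, so she should check yields at every passage.

3. What must precede each session?

She must remove serum at least one day beforehand, because its signals could mask those from the wild-type cells.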